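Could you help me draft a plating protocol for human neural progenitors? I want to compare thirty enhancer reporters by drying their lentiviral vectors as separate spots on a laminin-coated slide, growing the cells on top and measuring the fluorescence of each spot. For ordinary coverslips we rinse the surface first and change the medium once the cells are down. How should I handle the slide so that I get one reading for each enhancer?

Test those washes first. Both increase cross-contamination with HEK293 cells on dried lentiviral arrays over fibronectin islands on polyacrylamide, although your system may behave differently. From one print run, make slides with alternating colours and vector-free spots. Leave some unrinsed in their seeding medium, rinse some before seeding, and rinse others after attachment. Two to three days later, compare the fractions of wrong-colour cells on printed spots and fluorescent cells on blanks. Use the unrinsed procedure for your enhancers unless a rinse gives a cleaner pattern.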